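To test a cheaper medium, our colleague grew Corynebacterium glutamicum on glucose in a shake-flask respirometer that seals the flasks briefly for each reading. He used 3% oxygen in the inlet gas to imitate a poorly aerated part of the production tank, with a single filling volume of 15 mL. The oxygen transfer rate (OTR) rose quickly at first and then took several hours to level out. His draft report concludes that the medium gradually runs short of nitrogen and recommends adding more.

The curve does not establish a nitrogen shortage. A sharp corner is the familiar sign of oxygen limitation in air, but with 3% oxygen a long bend is expected even in an adequate medium. Headspace oxygen drops while the flask is sealed and also sinks from cycle to cycle as the cells respire faster. The driving force for transfer therefore weakens just when more oxygen is needed.

Before changing the recipe, he should compare the plateau with kLa × C*, the transfer coefficient times oxygen solubility under his inlet gas. A plateau slightly below that value fits oxygen limitation. He should then run fills of 8, 15 and 25 mL, plus a 15 mL flask with extra nitrogen. If larger fills slow earlier and level off lower, transfer is limiting. Nitrogen is implicated if the supplement moves the bend.

The evidence for this rounding comes from a narrow range of conditions, and the cells' oxygen affinity may share the blame. His raw sensor trace will show how much depletion actually occurred.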